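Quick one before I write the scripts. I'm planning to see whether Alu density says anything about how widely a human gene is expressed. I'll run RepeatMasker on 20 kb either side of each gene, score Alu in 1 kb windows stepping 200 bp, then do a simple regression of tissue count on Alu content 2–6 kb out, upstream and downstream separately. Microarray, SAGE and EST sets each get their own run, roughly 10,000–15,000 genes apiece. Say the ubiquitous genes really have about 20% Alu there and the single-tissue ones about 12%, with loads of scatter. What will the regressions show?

The outcome depends on how the eight-point difference compares with the scatter. A 4 kb stretch at 12% Alu holds about 1.6 elements, and one at 20% holds about 2.7. Because Alus cluster, a rough standard deviation between genes is 15 percentage points. With many genes at intermediate breadth, the part associated with tissue count might have a standard deviation of about three points, giving a correlation near 0.2. With 10,000–15,000 genes, its standard error is about 0.01, so the trend is easily detected.

Base composition could contribute, since both Alus and broadly expressed genes favour GC-rich, gene-dense regions. Adjusting for GC might shrink the slope appreciably. However, the question is whether Alu density carries information about breadth, and a shared genomic setting would explain that association without removing it from these regressions. GC adjustment, preferably calculated from non-Alu sequence, matters only for a further claim that Alus contribute independently.

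The overlapping windows also deserve a thought, because neighbours share 80% of their sequence. Treating them as separate observations would exaggerate significance, but one 2–6 kb value per gene per side avoids that. Likewise, EST and SAGE sampling misses weakly expressed genes and blurs tissue counts, but reversing the trend would require a strong opposing bias, which is unlikely.

The regressions should show positive, highly significant slopes both upstream and downstream in all three datasets, with little variance explained. Rough expectations are r of 0.1–0.25, R² of 1–6% and p values far below 10⁻¹⁰. For a 30-tissue panel, the slope would be roughly one extra tissue per ten percentage points of Alu, varying with platform. Alu density will be a real indicator of average expression breadth but a poor predictor for any single gene.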